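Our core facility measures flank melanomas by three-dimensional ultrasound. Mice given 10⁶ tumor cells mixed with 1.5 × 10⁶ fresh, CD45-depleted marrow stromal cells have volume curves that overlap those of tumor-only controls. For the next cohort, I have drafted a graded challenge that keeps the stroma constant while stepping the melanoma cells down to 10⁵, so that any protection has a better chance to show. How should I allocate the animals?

Allocate them across stromal doses, leaving the melanoma at 10⁶ cells. Your draft would raise the ratio from 1.5 to 15 stromal cells per tumor cell. Protection can be distinct near 0.1, faint at 1, and gone by 2, so you would be moving away from the useful range.

Assign about twelve mice each to 0, 10⁵, 10⁶, and 2 × 10⁶ stromal cells, treating the 10⁵ group as the key test. Add 3 × 10⁴ if you can, because less might work better still. Scan as before, weigh the tumors at around two weeks, and confirm the best dose in a new cohort alongside an equal number of CD45-positive control cells. Leave stromal fractions and the host Ly6G response until you have that working dose.

Why higher doses fail is unproven, and other groups' results are mixed, so let this series show whether the pattern applies in your facility. Should the curves still overlap, report no detectable suppression at those particular doses.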